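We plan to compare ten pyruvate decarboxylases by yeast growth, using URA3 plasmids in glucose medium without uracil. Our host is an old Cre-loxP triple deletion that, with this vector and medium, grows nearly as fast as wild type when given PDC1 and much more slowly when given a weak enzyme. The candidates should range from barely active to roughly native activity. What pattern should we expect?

Plasmid loss is the usual worry, but omitting uracil keeps the plasmids under selection.

The host's long history is more interesting, since repeatedly engineered stocks can acquire faults that are mistaken for effects of the experiment. In decarboxylase-negative yeast, a background fault can hold growth so low that all adequate enzymes, including the native one, give the same rate. For that to happen here, something other than the enzyme would have to stop growth well short of normal. Your strain approaches wild type with PDC1 and slows with a weak enzyme, so it has the range you need.

Expect a spread of rates, with feeble candidates growing slowly or not at all and the best approaching the PDC1 control. Growth need not be proportional to activity, so the strongest may finish close together. Keep the host, run replicate cultures with your normal controls, and rank the candidates by their exponential growth rates.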